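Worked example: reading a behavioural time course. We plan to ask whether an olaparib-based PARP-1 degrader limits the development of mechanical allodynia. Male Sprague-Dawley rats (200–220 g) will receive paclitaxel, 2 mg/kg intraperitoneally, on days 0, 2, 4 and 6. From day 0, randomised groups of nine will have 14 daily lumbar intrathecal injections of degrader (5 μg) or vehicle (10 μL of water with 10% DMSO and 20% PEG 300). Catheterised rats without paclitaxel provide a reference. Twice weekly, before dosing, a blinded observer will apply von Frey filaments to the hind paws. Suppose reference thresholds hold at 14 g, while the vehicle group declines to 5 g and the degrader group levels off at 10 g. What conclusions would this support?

The result would support the conclusion that intrathecal degrader partly limits the development of paclitaxel-induced mechanical allodynia in male rats. Vehicle-treated animals finish 9 g below the reference and degrader-treated animals 4 g below it, so a little over half of the fall in threshold is prevented. This assumes that the difference is clear against the variation between animals, which we would assess with a repeated-measures analysis of treatment and time, taking the rat as the unit.

Each comparison has a job. The steady reference shows that catheterisation and repeated testing do not themselves lower thresholds. The decline to 5 g shows that the model worked. The two paclitaxel groups share the solvent, injections and handling, so, with randomisation and blinding, the gap between them can be attributed to the degrader.

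Since paw withdrawal is a movement, we might ask whether spinal dosing has simply made the rats less able to respond. Any injury from the injections or solvent would affect the vehicle group too. Testing takes place before dosing, about a day after the previous injection, when transient weakness or sedation should have passed. The degrader itself would therefore have to cause lasting hind limb weakness, which is not an expected effect of targeting PARP-1. Accumulating weakness would also tend to push thresholds upwards as dosing continued, whereas these settle at 10 g, with the rats still withdrawing from lighter forces than the reference animals do. Motor impairment is thus an unlikely explanation and does not change our reading.

Because treatment began alongside paclitaxel, the finding concerns prevention over the period observed. We would report that 5 μg of degrader daily attenuated the developing allodynia, holding thresholds at about 10 g compared with 5 g on vehicle.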